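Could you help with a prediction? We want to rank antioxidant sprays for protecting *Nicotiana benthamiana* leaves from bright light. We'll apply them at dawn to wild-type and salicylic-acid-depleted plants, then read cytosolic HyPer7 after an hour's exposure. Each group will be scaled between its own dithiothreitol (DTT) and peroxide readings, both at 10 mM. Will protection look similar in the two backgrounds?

Notice that every group supplies its own benchmark, through a response that your manipulations could alter. A score then changes whenever its benchmark does, even if the quantity of interest stays put. Mouse researchers meet this when a first injection, probably by causing stress, boosts water intake. Calculated preference for sugar drops, with no real loss of appetite for it.

For you, the movable term is the DTT minimum. Push that up and the oxidation score goes down, so a useless spray could seem protective. Differences between floors also distort the apparent size of any real protection.

Expect trouble in the depleted plants, where DTT can oxidise HyPer7, probably because reductive stress generates peroxide. I can't predict what the sprays will add. For every combination of spray and genotype, read DTT against mock infiltration at three minutes, and discard any floor that isn't below mock. Replace it with cytosolic ascorbate peroxidase alone, once you've shown that this lowers the ratio against an enzyme-free control. Otherwise, declare a wild-type-referenced scale if maxima agree, or report ratios relative to wild-type mock if they don't.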